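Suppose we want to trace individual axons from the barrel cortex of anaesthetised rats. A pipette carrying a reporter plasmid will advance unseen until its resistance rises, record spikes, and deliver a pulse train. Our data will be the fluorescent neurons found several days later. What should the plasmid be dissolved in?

Each labelled neuron requires both detection and transfection. Detection needs only a conducting fluid outside an intact membrane. Transfection opens that membrane to the fluid, so detection cannot vouch for it. Indeed, in blind electroporation of mouse cortex, saline and ACSF detect neurons but fail to label them, while potassium gluconate internal solution labels them. Saline is therefore unproven for rats.

Start with 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP (pH 7.3, 290 mOsm). Add 0.1–0.2 µg/µl plasmid and 250 µg/ml Alexa-594, filter at 0.2 µm, and fill every pipette with it.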